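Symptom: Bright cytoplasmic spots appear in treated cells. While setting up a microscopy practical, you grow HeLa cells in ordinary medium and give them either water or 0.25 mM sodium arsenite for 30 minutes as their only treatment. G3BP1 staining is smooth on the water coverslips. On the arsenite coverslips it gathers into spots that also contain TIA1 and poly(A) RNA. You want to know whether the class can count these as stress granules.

Diagnosis: These are ordinary stress granules. The three markers can mislead when cells have received something that disturbs transcription, splicing or mRNA export. Such treatments can produce lookalike puncta, or suppress real granules in a way that shows only under added stress. Your cells received arsenite alone, which is the standard inducer of canonical granules, so that concern does not apply.

Action: Have the class score both sets of coverslips with the same size and intensity thresholds, calculate the percentage of positive cells, and report the increase as stress granule induction.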